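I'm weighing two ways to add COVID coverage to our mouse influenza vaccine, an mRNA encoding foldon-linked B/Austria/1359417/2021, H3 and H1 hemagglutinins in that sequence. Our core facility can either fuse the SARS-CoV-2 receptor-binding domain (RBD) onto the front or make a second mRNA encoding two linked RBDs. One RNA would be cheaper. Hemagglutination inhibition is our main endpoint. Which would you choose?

Choose the second mRNA. An RBD at the front of that chain lowers B and H3 inhibition titers in mice, even with foldons and long linkers separating the domains. Supplying it separately preserves those titers and may yield more RBD-binding IgG than a single chain.

If you can afford only one RNA, ask for B–H3–H1–RBD, which keeps B leading and avoids both losses. Otherwise, mix 6 µg of your existing mRNA with 6 µg of the two-RBD mRNA, and remeasure all three influenza responses along with RBD IgG.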